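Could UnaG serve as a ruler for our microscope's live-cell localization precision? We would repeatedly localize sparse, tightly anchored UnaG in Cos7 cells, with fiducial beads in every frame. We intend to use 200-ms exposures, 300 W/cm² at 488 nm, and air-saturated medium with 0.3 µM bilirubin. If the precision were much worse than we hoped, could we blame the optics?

Best answer: Stage drift is the obvious suspect, but your beads let you subtract it. The harder issue is that you are grading an instrument with an emitter whose output depends on its chemical surroundings. Precision improves roughly with the square root of photon number, so a reaction that cuts emission short can pass for bad optics.

Here, dissolved oxygen hastens the photo-oxidation of bilirubin. Your precision would look too poor, and you might realign a healthy microscope.

Run the test with an oxygen scavenger plus bilirubin. UnaG goes on blinking, but stays lit roughly five times longer. The mixture suits live Cos7 cells too, protecting them for up to 15 minutes of this illumination, probably by reducing reactive oxygen species.

Start from phenol-red-free, high-glucose DMEM containing 2% glucose and 75 mM HEPES at pH 8. Immediately before recording, add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL, and the bilirubin. Immobilized molecules can then reach about 12 nm precision. Confirm that you collect around 1,200 photons per event before investigating the optics.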